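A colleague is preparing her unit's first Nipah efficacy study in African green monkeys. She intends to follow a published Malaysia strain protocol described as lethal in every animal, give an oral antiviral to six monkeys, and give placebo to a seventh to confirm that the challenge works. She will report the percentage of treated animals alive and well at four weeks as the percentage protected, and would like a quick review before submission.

The placebo group needs to grow. Some untreated monkeys in this model become infected, develop antibodies and are alive a month later. They can look well despite brain inflammation, so a healthy appearance does not show that a drug worked. Were untreated survival one half, a useless antiviral would score about 50% protection, with even odds that the placebo animal would die and seem to confirm it.

She should count how many untreated animals behind the published claim faced conditions like hers, since there may be just one. Her unit has no series of its own to fall back on.

The first design to try is a concurrent placebo group sized for some members to live. Six per arm is a proposed, untested floor that she should check by calculating power over plausible survival rates. If about half the controls live, six will usually fail to demonstrate even perfect protection.

I recommend revising the animal numbers before submission and making the survival difference between the arms the primary result.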